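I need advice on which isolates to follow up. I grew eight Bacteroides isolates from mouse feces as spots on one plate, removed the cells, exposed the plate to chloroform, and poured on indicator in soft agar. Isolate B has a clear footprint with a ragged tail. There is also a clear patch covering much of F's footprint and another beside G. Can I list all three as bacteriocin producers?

Retest all eight isolates, one per plate, alongside a producer-free plate before listing any. A poorly diffusing peptide can stay on the surface and apparently be swept along by molten agar, so B could account for all three clearings. Treat B as a candidate, mark F unresolved, and give G no credit for being near a patch.

Mark the footprints and pour replicates from different sides. Accept isolates whose inhibition recurs, even in a different shape. Tails that follow the pour support displacement, while similar gaps on the control suggest faulty overlays.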